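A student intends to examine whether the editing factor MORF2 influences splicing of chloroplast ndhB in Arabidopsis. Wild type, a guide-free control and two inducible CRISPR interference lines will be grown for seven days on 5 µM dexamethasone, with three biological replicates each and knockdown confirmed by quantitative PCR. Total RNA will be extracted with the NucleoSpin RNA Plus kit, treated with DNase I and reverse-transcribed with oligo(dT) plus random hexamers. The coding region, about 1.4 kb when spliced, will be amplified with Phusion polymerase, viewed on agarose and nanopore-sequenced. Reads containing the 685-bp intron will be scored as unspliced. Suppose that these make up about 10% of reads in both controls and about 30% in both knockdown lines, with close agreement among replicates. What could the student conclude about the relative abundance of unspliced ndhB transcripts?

I first wonder about DNA, because routine RNA cleanup is designed around nuclear genes with a few copies per cell, whereas chloroplast ndhB has hundreds to thousands, and its DNA would score as unspliced. However, the kit has a DNA-removal column, DNase follows, and any survivor must remain intact across about 2.1 kb. To explain the result, it would have to supply over a fifth of the knockdown reads, reproducibly in both lines but neither control. That seems unlikely against abundant plastid RNA, and a no-RT reaction would confirm it cheaply.

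Oligo(dT) assumes stable poly(A) tails, which chloroplast messages generally lack, but the hexamers cover that. Reverse transcription, PCR and sequencing may also favour the shorter spliced product. This could appreciably distort the absolute percentages, but a shared bias cannot create the difference between genotypes.

I would conclude that MORF2 knockdown increases unspliced ndhB relative to spliced ndhB, with about a threefold rise in read share and nearly a fourfold rise in the unspliced-to-spliced ratio. That is consistent with impaired splicing, although it does not establish a direct role for MORF2 or an increase in unspliced molecules per cell.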